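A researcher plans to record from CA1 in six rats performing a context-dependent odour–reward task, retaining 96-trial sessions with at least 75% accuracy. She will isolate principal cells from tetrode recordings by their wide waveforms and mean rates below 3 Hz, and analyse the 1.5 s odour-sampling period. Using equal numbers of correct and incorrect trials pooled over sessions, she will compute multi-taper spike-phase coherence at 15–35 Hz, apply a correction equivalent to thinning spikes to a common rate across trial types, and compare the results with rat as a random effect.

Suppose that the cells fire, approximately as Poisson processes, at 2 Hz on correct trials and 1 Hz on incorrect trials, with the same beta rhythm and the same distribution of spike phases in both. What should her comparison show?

Spike-field coherence depends on firing rate as well as phase locking, because sparser trains contain proportionally more Poisson noise. Uncorrected, the 2 Hz trials would look more coherent, by up to roughly 1.4-fold in magnitude.

Her correction removes this dependence. Randomly thinning a Poisson train from 2 Hz to 1 Hz preserves its phase distribution, making it statistically equivalent to the incorrect-trial train. Having only about 1.5 spikes per trial makes the estimates noisy, but equal trial numbers and window lengths give both conditions essentially the same small-sample bias.

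Her comparison should show no systematic difference in corrected 15–35 Hz coherence between correct and incorrect trials.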